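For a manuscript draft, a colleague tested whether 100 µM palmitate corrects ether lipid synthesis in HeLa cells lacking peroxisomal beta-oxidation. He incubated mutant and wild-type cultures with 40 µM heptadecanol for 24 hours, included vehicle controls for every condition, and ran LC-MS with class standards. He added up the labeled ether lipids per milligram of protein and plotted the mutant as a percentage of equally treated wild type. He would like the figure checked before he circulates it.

The figure should be rebuilt with phosphatidylethanolamine (PE) and phosphatidylcholine (PC) apart. Its denominator falls with treatment, because palmitate markedly reduces wild-type incorporation into ether PC. Its numerator blends an almost complete recovery of mutant ether PE with ether PC that does not respond. The percentage therefore confuses real rescue with a declining control.

He should take PE(O-39:7) as the primary marker and show PC(O-37:4) separately, provided both are abundant and rise over labeling time. Each abundance equals (marker area / area of the matching 14:0/14:0 class standard) × standard amount / mg protein. Synthesis, in arbitrary units, is that abundance minus the abundance in matched cultures without heptadecanol.

All four combinations of genotype and treatment should be plotted. The claim should rest on the increase in the mutant's own PE marker, compared with both wild-type levels and supported by other labeled ether PE species.

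Because the class difference has little evidence beyond these conditions, he should examine both classes again before extending the claim to other cells or fatty acids.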